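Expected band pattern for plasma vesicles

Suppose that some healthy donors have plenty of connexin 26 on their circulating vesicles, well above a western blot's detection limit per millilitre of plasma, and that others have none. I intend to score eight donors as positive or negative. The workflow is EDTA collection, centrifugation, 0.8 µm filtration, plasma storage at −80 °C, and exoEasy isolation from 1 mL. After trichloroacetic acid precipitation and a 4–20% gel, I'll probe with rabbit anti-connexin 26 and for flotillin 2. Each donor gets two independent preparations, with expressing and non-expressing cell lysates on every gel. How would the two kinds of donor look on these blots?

Freezing could rupture some vesicles, but connexin 26 spans the membrane four times and stays with membrane fragments, which can still be captured. If the starting amount is, for illustration, tenfold above detection, overall losses must exceed 90% to erase it. One thaw plausibly costs a few tens of percent, and 1 mL is within the column's roughly 4 mL capacity. Even with precipitation losses, a band should remain, provided the pellet is fully redissolved and a substantial share is loaded.

Carried-over plasma protein also deserves consideration. Retaining roughly 0.1% of the 70 mg input gives 70 µg, around a lane's capacity, including apolipoprotein A-I and immunoglobulin light chains near 25–28 kDa. These could broaden the band but are unlikely to hide a plentiful target. A false band would require antibody cross-reaction, which a human-adsorbed secondary makes unlikely. A secondary-only strip of plasma preparation checks this, as cell lysates cannot.

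Positive donors should therefore show a band at about 21–26 kDa in both preparations, matching the expressing lysate, possibly with a dimer near 45–50 kDa. Negative donors should lack these bands, like the non-expressing lysate. Both should show flotillin 2 near 48 kDa, so the proposed scoring should work.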